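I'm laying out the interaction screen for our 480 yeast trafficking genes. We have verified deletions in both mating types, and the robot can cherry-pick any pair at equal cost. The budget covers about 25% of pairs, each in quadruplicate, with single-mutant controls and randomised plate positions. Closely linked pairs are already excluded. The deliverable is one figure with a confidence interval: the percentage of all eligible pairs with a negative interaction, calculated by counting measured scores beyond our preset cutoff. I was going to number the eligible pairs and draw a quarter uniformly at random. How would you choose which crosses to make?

With 480 genes there are 114,960 unordered pairs, slightly fewer after the linkage exclusions, so the budget buys roughly 28,700 crosses. The target is a single proportion over a finite, fully listed population.

The usual interval for a sampled proportion was built for exactly that setting: each unit has a fixed outcome, and units are drawn at random from a complete list. The apparent difficulty is that pairs share genes, and some trafficking genes will interact far more often than others. That dependence would matter if genes were sampled and then crossed among themselves, or if the estimate were meant to extend to other genes. Here the 480 genes are fixed and pairs are drawn directly. The randomness comes from the draw, so hubs and complexes neither bias the estimate nor invalidate its interval.

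For a measured proportion p among n pairs, the standard error is approximately the square root of 0.75p(1 − p)/n, where 0.75 accounts for sampling a quarter without replacement. If 5% of pairs scored negative, the 95% interval would extend about 0.22 percentage points either way. Even at the least favourable proportion, 50%, it would extend only about half a point.

Giving every gene equal representation, or stratifying by pathway, could narrow this somewhat, but there is little useful precision left to gain. Choosing informative query genes or likely interactors would suit network reconstruction or discovery, while making the raw percentage unrepresentative. Equal picking costs also remove the practical reason for crossing in blocks.

Measurement noise can move scores across the cutoff, but the deliverable is defined by measured scores at a preset threshold, and a different selection would not remove that noise. Quadruplicates, single-mutant controls and randomised positions address the main technical errors, while excluding linked pairs removes a predictable source of false interactions.

The crosses should be chosen as proposed. Number the eligible pairs, draw a quarter uniformly without replacement, and report the observed percentage with its finite-population confidence interval.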